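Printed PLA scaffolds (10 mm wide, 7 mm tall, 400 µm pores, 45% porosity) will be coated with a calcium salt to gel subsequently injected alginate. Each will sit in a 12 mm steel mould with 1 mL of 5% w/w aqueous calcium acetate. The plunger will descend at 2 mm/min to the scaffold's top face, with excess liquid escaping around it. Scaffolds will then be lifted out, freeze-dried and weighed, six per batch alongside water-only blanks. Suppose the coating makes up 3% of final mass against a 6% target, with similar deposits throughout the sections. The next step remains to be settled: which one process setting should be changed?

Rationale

The shortfall could reflect either incomplete filling or too little salt in the liquid that fills the pores. A cylindrical scaffold 10 mm wide and 7 mm tall occupies about 0.55 mL, of which 0.25 mL is pore space. The remaining 0.30 mL of PLA weighs about 375 mg. Completely filled with 5% solution, the pores hold roughly 13 mg of calcium acetate, or 3.3% of the final dry mass. A 3% coating is therefore already close to the ceiling for this solution.

Trapped air or drainage during lifting can account for only the small remaining gap, and similar deposits throughout the sections argue against a dry core. Slower plunger travel would consequently gain very little. A larger liquid charge would also fail, because 1 mL already submerges the scaffold and the surplus escapes. Driving the plunger further would risk crushing the print without putting more solution inside it.

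The weighing could mislead if coated scaffolds and blanks differed in something other than deposited salt. The blanks cover PLA loss and moisture in the polymer, but not water retained by calcium acetate itself. Monohydrate water amounts to only about a tenth of the deposit, however, which is far too little to explain a twofold discrepancy. The salt is not volatile, so changing the freeze-drying cycle would not recover missing mass.

Concentration remains the effective lever. A 6% coating requires about 24 mg per scaffold, and a 10% solution would supply about 26 mg at complete filling, or close to 24 mg at the present retention. That concentration is well below the room-temperature solubility of roughly 25% by weight, and the solution will remain thin enough to enter 400 µm pores readily. The dried salt will occupy only a small fraction of the space needed for alginate.

The calcium acetate concentration will be raised from 5% to 10% w/w, with every other setting unchanged. A loading near 6% is highly likely.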